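# Counting prospero mutant neuroblasts in long-lived Drosophila larvae

## Late clones lose their label

Sterol-free food, made with erg2 knock-out yeast, keeps larvae from pupariating. In these larvae, prospero mutant MARCM clones induced in the mid-third-instar nerve cord stop growing. Seven days after induction, many of their neuroblasts lack GFP but still stain for Miranda. They divide rarely and bear cytoplasmic extensions typical of quiescence. Counting by GFP therefore misses cells and can make arrest look like regression. The size of the undercount is not established.

Late clones nearly always lack Chinmo, which early tumors need for sustained growth. GFP may fade because transcription falls, but this has not been shown.

## Telling tumor cells from aged neighbors

Staining for Miranda is a workable way to find tumor neuroblasts, though it is not proven to give more accurate counts. Fix for at least five minutes in 4% formaldehyde/PBS. Stain in 0.5% Triton/PBS with mouse anti-Miranda at 1:50, chicken anti-GFP at 1:1000 and, to assess division, rabbit anti-phospho-histone H3 at 1:500. Examine Miranda without a GFP mask.

Normal neuroblasts can inflate this count. In ten-day-old larvae on this food, most are small, with nuclear Miranda and extensions, and they seldom divide. Neither Miranda nor shape proves clone membership.

## Checking for unlabelled clusters

Compare Miranda and GFP counts three and seven days after induction, alongside uninduced siblings fed identically. If induction-specific clusters gain GFP-negative cells, count by Miranda. If counts agree, GFP suffices. If both fall, test for death and differentiation. If uninduced siblings have clusters, confirm membership with an independent marker. Without this check, treat GFP counts as minimums.

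For Miranda counting, the first thing to try is to induce sparsely and define each clone as a contiguous cluster of extra Miranda-positive cells. Exclude normal neuroblasts by their positions in controls matched for age and diet. For each condition and time, report the labelled fraction, which is GFP-positive cluster neuroblasts divided by all cluster neuroblasts.

## When to trust GFP and regression

Clones induced in the first or second instar keep growing on the same food and form large GFP-positive tumors. GFP finds these tumors, although complete labelling is not established. In animals that metamorphose, regression is real, so expect nearly all late-induced tumors to disappear and the rest to stay small.

Whether label loss extends to other drivers or reporters, other ways of blocking pupariation, or late-induced brat clones is not established.

When GFP declines after a long larval chase, score regression only if Miranda-positive cells decline too.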